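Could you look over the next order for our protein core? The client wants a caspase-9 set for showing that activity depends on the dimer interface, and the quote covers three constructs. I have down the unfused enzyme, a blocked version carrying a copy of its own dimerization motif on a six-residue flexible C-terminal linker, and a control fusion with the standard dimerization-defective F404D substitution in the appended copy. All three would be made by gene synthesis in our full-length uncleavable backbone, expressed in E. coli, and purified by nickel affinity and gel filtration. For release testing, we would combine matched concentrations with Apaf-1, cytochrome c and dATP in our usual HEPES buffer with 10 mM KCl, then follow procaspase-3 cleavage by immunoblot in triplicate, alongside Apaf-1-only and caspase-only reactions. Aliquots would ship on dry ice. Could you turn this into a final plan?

The client's conclusion needs an inert control tail, so I would ask whether F404D is being used under the conditions that earned it its reputation. It normally disrupts a dimer in which both partners carry the substitution. Your appended copy meets an undamaged interface, and the linker holds it nearby at a concentration that could be millimolar.

For illustration, a tail held at 10 mM whose dissociation constant worsens from 10 µM to 1 mM still occupies its site about 90% of the time. I don't know the real values, but both fusions could plausibly be inhibited, and the client would then blame the fusion itself for a specific block.

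I would order the unfused enzyme, the native-motif fusion and a scrambled-motif fusion with the same composition and linker but no preserved contact pattern. That stays within the quote. Express and purify them as drafted, then run your triplicate apoptosome assay. Ship on dry ice once it shows inhibition by the native tail and unfused-level activity with the scramble.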